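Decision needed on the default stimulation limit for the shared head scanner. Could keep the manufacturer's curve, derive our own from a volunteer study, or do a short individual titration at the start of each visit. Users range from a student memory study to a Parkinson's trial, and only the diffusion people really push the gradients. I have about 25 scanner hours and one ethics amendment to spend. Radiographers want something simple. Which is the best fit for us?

Keep the manufacturer's curve as the default. It already covers your mixed users, adds nothing to the radiographers' routine, and keeps the scanner within its certified operation. A local curve from a small group of healthy volunteers would transfer poorly to Parkinson's patients, and titrating everyone would add time to studies that gain nothing from it.

I'd use normal operating mode routinely, with first level controlled mode for approved protocols that need it. These usually correspond to 80% and 100% of the mean stimulation threshold, so some twitching is expected at first level. Anyone with a deep brain stimulator needs the implant's own MR conditions followed regardless.

Spend your resources on the diffusion group, in this order:

- Use about 3 hours on a phantom to see whether stimulation actually limits their protocols, rather than amplitude or heating. Try changing the readout axis or lengthening the worst ramps. If a higher limit would save only a millisecond or two of echo time, stop there and keep the amendment.
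- If the gain is worthwhile, get the manufacturer's written agreement and your MR safety expert's approval for a research mode. Do this before writing the amendment, since the limit may be locked.
- Use the amendment for optional titration in healthy diffusion volunteers, covering both the pilot and later routine use. Allow about 15 hours for 15 people and 5 for repeat visits, leaving 2 spare. Include young adults, whose thresholds may be lower.
- Have a physicist run each titration with the actual diffusion waveforms and head position, rising in roughly 5% steps. If the gradient is asymmetric, confirm that position on a localizer, since lying slightly deeper can lower the left-right threshold sharply. Scan about 10 to 20% below first sensation, with a fixed ceiling and the cardiac limit untouched.

Choose one fixed protocol per diffusion study and use titration to check who tolerates it, because individual echo times would confound comparisons. A local curve becomes the better option only if the pilot shows nearly everyone has ample headroom and diffusion bookings are heavy enough to make titration a burden.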